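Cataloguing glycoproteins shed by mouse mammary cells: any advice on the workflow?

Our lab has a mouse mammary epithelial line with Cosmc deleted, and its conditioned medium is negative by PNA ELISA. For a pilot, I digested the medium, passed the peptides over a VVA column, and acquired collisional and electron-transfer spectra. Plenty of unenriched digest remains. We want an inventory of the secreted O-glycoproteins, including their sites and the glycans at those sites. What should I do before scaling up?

Best answer: A quick Tn-only inventory would omit any peptide carrying core 1 and make every site appear to hold a lone GalNAc. Loss of the Cosmc chaperone can leave traces of core 1, visible by MS despite a blank PNA reading. Reports are inconsistent and the evidence is thin, so treat this as something to test in your line.

First, confirm that Cosmc is the only disrupted gene. If so, expect mainly Tn, possibly with some Gal-GalNAc. Work that cannot tolerate core 1 calls for deleting the synthase itself, C1galt1, and checking what those cells secrete.

Second, enrich the spare digest with Jacalin, which recognizes both Tn and core 1. VVA favors Tn and may have biased your pilot. Tag purification would also avoid that bias, but your endogenous proteins have no tags.

Third, and most important, give the search engine both options from the outset. Make HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) variable on S/T, allow combinations within a peptide, and raise the modification cap to cover all available sites.

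Fourth, unless you removed sialic acids, extract m/z 274.092 and 292.103. Seeing either means you should add forms carrying NeuAc, at +291.0954 Da apiece.

Fifth, examine the core 1 matches. Seek the HexHexNAc ion at m/z 366.140 and a precursor shifted upward by 162.0528 Da from the all-Tn version. N-glycans also give that oxonium ion, so it is insufficient alone. Use the electron-transfer spectra to assign positions, since one galactosylated core 3 weighs exactly as much as a core 1 and a Tn on separate residues. Flag anything unresolved as ambiguous.

Finally, scan for unassigned hexose steps, including in intact spectra if you later isolate individual proteins. Present abundances as estimates, given that different glycoforms do not ionize equally.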